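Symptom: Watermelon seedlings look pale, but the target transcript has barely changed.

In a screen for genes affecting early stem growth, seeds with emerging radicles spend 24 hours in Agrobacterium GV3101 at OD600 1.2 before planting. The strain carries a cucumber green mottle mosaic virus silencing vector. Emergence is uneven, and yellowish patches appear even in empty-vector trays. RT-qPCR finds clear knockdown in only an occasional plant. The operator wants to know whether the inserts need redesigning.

Keep the inserts for now and try a thinner inoculum. Patches on empty-vector plants cannot come from a target insert, and prolonged contact with dense bacteria can itself cause such symptoms. It can also leave you with only a fraction of the silenced plants that a weaker bath would give. Why this happens is unsettled, but concentrations that suit leaves often overshoot in seeds.

1. Start fresh antibiotic-containing cultures of the empty vector and a phytoene desaturase (PDS) control. Give them roughly a day at 28°C.
2. Transfer the cells into buffer containing 100 µM acetosyringone, 10 mM MgCl2 and 10 mM MES, and read the OD600.
3. Make baths of each at 0.2, 0.4, 0.6, 0.8 and 1.0. Multiply the volume wanted by the density wanted, then divide by the stock density to find how much stock to use. Thus 60 mL at 0.4 takes 8 mL of a stock at 3.0, topped up with buffer.
4. Assign several independent lots of germinated seed to every bath. Soak them all for one day, then plant. Do not nick the seeds, pull a vacuum or add wetting agents or antioxidants at this stage, as none may be needed.
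5. Count survivors and examine true leaves at around two and three weeks. Judge each PDS lot against the empty vector at its own density, so that injury is not scored as success.
6. Divide the number of healthy silenced seedlings by the number of seeds that entered the bath, and keep the density with the highest value. Dividing by survivors would conceal losses.
7. Repeat the target constructs at that density and measure their transcripts in stems at the age you need. Question the inserts if knockdown is still weak while the PDS control works well.

If there is room for only one condition, choose 0.4. It is workable in watermelon, though only the series will show whether it is best for your variety.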